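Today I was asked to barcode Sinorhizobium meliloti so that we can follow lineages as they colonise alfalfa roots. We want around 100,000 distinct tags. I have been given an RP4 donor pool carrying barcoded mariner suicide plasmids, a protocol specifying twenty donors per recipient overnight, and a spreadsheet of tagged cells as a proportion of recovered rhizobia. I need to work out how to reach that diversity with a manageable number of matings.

A tagged lineage begins when a rhizobium takes up a plasmid, gains an insertion and lives through the rest of the night. The spreadsheet tells me nothing about that last requirement. Our plasmid has no entry exclusion, so donors can engage the same cell repeatedly and kill it. I could have an excellent tagged proportion among very few survivors.

My priority is therefore a construct carrying trbK, the RP4 exclusion gene, behind a promoter and ribosome-binding site that function in Sinorhizobium. It has to cross into the recipient to be useful.

Placement needs thought because lineage tags should be neutral. Within the transposon is the arrangement known to work, but permanent expression might change root colonisation or obstruct later RP4 crosses. A backbone copy should disappear after delivery, although I cannot assume it protects. I will build both. I will also check for CRISPR targets and remove or methylate sites that our strain restricts, since a cell that cuts up the plasmid stays exposed.

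The pilot will cover the original and both new constructs at 1:1, 10:1 and 20:1, with three matings each. All get the same recipient input and incubation, as will controls containing rhizobia alone. I will counterselect E. coli and count total and tagged rhizobia.

I need two numbers. Survival equals viable rhizobia divided by those in the control, and yield equals tagged cells per millilitre times the resuspension volume. Yield decides the winner. If more donors depress survival and trbK rescues it, lethal zygosis is the likely cause.

I do not know whether protection extends to this species, and 20:1 is beyond the established editing range. Continued losses will mean fewer donors or shorter matings, while good survival without trbK will mean I can keep the original. With survival settled, I will tune transposase expression, count unique barcodes and use that count to size the final preparation.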